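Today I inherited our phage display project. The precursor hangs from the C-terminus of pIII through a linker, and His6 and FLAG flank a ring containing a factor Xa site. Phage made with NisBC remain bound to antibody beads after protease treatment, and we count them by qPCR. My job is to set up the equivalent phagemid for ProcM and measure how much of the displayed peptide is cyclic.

Swapping the leader and enzyme may not be enough, because ProcM has to work on the whole tagged core. FLAG is heavily charged and can stop ProcM from producing a ring that NisBC makes readily. My beads would then lose their phage as though the enzyme were dead. I'll substitute the more neutral HA, use anti-HA beads, and carry the FLAG phagemid in parallel, since this preference is only thinly established. For each, I'll express digested counts as a percentage of mock-digested counts and compare that with phage made without ProcM.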